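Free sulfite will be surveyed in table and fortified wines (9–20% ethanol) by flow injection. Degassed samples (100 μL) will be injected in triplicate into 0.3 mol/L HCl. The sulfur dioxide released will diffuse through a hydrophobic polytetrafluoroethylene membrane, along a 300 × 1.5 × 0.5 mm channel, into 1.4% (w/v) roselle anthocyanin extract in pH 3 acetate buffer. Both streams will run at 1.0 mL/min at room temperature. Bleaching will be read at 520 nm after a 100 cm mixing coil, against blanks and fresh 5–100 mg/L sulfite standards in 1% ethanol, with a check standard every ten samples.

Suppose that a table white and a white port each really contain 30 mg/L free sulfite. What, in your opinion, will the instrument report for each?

I'll start with the amounts. At 30 mg/L, sulfite is roughly 0.4–0.5 mM. The channel holds 225 μL, giving about 14 seconds for diffusion. If roughly a fifth crosses and dispersion dilutes it threefold, the acceptor peak is about 0.03 mM. I'd estimate 0.1–0.3 mM anthocyanin in the extract, so pigment shouldn't run out, although the calibration may bend towards 100 mg/L. Bleaching takes seconds, against roughly 10–30 seconds in the coil, and the standards share that timing.

Could ethanol cross and damage the reagent? The wines contain about 12% and 20%, against 1% in the standards, so check standards wouldn't reveal it. But ethanol partitions from water into air roughly a hundred times less readily than sulfur dioxide, so I'd expect well under 1% in the acceptor. Anthocyanins tolerate far more, and are routinely extracted in acidified alcohol. Liquid breakthrough is also unlikely, since 20% ethanol has a surface tension near 40 mN/m, too high to wet the pores even before dilution.

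I also wonder about the port's sugar and bound sulfite. Carbonyl adducts dissociate slowly in acid at room temperature, so a few tens of seconds should release little. Sugar and ethanol raise viscosity and could slow transfer, but the small plug is diluted by the carrier. I'd guess at a loss of several percent, perhaps ten, while sugar and pigments themselves stay behind the membrane.

I therefore expect the instrument to report close to 30 mg/L for both wines, with the port possibly a milligram or few lower. The difference in ethanol shouldn't materially distort the survey.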